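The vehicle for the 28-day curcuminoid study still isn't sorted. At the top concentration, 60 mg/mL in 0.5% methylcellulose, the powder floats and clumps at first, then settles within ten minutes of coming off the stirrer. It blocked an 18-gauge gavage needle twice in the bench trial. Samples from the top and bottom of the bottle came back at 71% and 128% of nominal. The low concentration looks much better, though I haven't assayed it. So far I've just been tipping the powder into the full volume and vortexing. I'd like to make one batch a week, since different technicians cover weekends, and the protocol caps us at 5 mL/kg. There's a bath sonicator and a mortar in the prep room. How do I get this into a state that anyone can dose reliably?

Your main problem is probably poor wetting, which leaves clumps that settle fast and block the needle. Grind the powder in the mortar, work in a little vehicle to make a smooth paste, then dilute gradually, rinsing the mortar into the bottle. Include 0.1 to 0.2% Tween 80 if the protocol allows, in controls too. Sonicate for 10 to 15 minutes in a cool bath, then stir for 30 minutes.

If it's smooth but still settles quickly, raise the methylcellulose to 1%, and check the grade, since 400 cP suspends much better than 15 cP. If it stays gritty, sieve it or buy micronized material. A 16-gauge needle is a fallback for adult rats.

Split the weekly batch, while stirring, into daily amber bottles with their own stir bars, and refrigerate. Curcuminoids degrade in light and at neutral to alkaline pH, so avoid PBS. Have technicians bring a bottle to room temperature, shake it, stir for 15 minutes and keep stirring throughout, drawing each dose just before giving it.

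Before starting, assay the top, middle and bottom of the low and high concentrations, fresh and after eight days. Aim for 85 to 115% of nominal with an RSD within about 5%, and include a sample through the needle. If storage fails, preweigh powder for daily mixing.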